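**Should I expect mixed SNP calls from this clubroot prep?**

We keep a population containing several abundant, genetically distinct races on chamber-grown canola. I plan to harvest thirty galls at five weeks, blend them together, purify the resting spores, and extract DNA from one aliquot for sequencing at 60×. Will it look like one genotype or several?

**Best answer**

Whenever a crowd of spores stands in for a population, ask where they were drawn from. A crowd from one small enclosure may descend from very few founders. That is probably why clubroot isolates raised from one washed host cell are usually nearly pure, despite starting from thousands of spores.

Such narrowing needs a restricted source or a later bottleneck. Blending thirty galls pools the contents of a vast number of cells, and you extract without another round of infection.

So expect several genotypes, with mixed calls wherever the abundant races differ. Sequence the aliquot as planned, and read it as a sample of the population in those galls.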